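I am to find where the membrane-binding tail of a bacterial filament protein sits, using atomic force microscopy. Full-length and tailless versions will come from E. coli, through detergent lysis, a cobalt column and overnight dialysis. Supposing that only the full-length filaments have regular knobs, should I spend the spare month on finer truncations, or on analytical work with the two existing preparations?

I would be inferring identity from a silhouette, and different things can cast the same one. Mitochondria that start as dots can become less round while fragmenting, probably by budding, so a shape score suggests that they are fusing. It takes a different measurement to tell.

What else could make my knobs? A tail that grips membranes might bring some along. Septins apparently hold E. coli lipid even after detergent, strong salt and two affinity columns, and it can pass for a row of domains. I don't know that my protein does this, but if so, finer truncations would just map the lipid's attachment site while I went on calling the knob protein.

No deletion distinguishes the tail from its load, so I'll take the analytical route. I'll extract both preparations and a buffer blank with chloroform and methanol, then seek phospholipids and residual detergent by mass spectrometry, with a spike to check recovery. If lipid turns up, I'll try an on-column CHAPS wash, remove the detergent, and see whether intact, lipid-depleted filaments still have knobs.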